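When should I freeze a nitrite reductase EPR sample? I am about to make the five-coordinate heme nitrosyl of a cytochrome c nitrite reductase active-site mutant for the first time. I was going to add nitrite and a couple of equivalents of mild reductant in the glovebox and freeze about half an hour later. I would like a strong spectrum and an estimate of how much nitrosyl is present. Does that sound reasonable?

You would get a spectrum, but I would add an NO donor at the half-hour mark and freeze an hour after that. There is at least one mutant of this enzyme in which doing so gives twice to three times the signal, with close to every site occupied.

The five-coordinate species is slow to appear, taking around 30 minutes to get halfway even with excess weak reductant. When reductant is limited and there is no donor, it is reported to disappear about as quickly as it forms. The donor might keep NO bound or might make fresh nitrosyl from ferric heme, and the longer wait may contribute too. The recipe does not depend on which explanation is right.

1. Make up an oxygen-free mixture at pH 7 containing 60 µM enzyme, 2 mM nitrite and 120 µM reduced indigo tetrasulfonate.
2. Let it stand for 30 minutes.
3. **Add 30 equivalents of the donor DEANO (1.8 mM final), cap the sample, and give it 60 more minutes.**
4. Freeze it and measure at 100 K, keeping the power below saturation.
5. Run 100 and 200 µM Cu-EDTA standards, also unsaturated, and use their double integrals to convert yours to a spin concentration. The ratio of spins to active sites is your approximate occupancy.

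You may see a little six-coordinate nitrosyl as well, and its proportion may drop with this treatment.

It is tempting just to reduce harder, but something as strong as reduced methyl viologen can send the intermediate on to ammonium. Plenty of hexaammineruthenium(II) does fully convert dilute mutant enzyme within two hours, but it leaves a ruthenium(III) signal on top of yours.

For wild type or a nitrosyl that stays six-coordinate, I would first compare donor against solvent by UV–visible spectroscopy. For your mutant, use the DEANO and plan on 90 minutes from mixing to freezing.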